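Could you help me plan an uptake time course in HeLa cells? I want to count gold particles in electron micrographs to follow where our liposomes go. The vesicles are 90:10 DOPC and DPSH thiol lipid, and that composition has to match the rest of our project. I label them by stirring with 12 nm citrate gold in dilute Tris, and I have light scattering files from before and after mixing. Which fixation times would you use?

DPSH carries a phosphate, so your vesicles are negative and repel citrate gold before thiols can bind it. You would probably be tracking free particles. Fix the labeling before choosing times.

Titrate the liposomes (9 mg/mL) with 1 M HCl until their zeta potential is positive, possibly near pH 2. Never acidify the gold alone, because it aggregates. Add 100 µL per 220 µL of colloid (roughly 1 mM gold atoms), in 50 µL portions three minutes apart. Stir for two hours, dialyze overnight against cold Tris, and check the pH. Proceed if the Z-average rises roughly 15–45 nm without gold or aggregate peaks.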